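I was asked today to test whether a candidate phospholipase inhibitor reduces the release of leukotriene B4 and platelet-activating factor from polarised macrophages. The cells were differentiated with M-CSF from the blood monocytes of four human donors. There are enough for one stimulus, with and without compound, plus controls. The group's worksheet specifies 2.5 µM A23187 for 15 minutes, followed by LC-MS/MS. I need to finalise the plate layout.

These macrophages are human, and that decides the stimulus. Ionophore can be a poor trigger in polarised mouse bone marrow-derived macrophages. If I wanted a broad COX and LOX profile from those, I would default to 1% sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours. Human macrophages generally respond well to A23187, including by making platelet-activating factor, so the worksheet stands.

For each donor, I'll lay out an unstimulated solvent control, ionophore alone and ionophore after inhibitor pretreatment, keeping solvent equal throughout. The cells will get 2.5 µM A23187 in PBS with 1 mM calcium chloride for 15 minutes at 37 °C. I'll stop the samples in ice-cold methanol with deuterated standards and extract as we normally do.

Stimulus responses are not uniform from lab to lab, so I'll confirm that ionophore alone raises both analytes per unit protein. I'll also check viability, so that toxicity cannot pass for inhibition. Then I can express each inhibitor well relative to the same donor's ionophore well.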